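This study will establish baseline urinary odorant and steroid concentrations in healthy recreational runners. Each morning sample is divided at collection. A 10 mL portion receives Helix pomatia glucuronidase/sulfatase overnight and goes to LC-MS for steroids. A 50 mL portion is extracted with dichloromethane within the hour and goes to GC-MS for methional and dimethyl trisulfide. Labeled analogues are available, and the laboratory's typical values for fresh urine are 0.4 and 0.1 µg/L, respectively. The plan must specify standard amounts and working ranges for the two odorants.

Spikes for these odorants need scaling up when the portion being measured has been digested with the snail enzyme, which can raise both tenfold or more even though they lack obvious conjugation sites. Here the enzyme enters only the steroid portion. The odorant portion is extracted fresh, so the laboratory's ordinary values apply and no treatment factor will be used.

Each spike will equal expected concentration multiplied by urine volume. The 50 mL portion will therefore receive 20 ng of labeled methional and 5 ng of labeled dimethyl trisulfide from a single mixture. It will be stirred with dichloromethane for 30 minutes, and the volatiles will be isolated by solvent-assisted flavor evaporation.

Calibration will span analyte-to-standard ratios of 1:5 to 5:1, corresponding to 0.08–2 µg/L methional and 0.02–0.5 µg/L dimethyl trisulfide. The first few samples will be used to confirm clean peaks and ratios near 1:1. Any sample outside the range will be repeated with an adjusted spike. Results will be reported as free odorant concentrations, both per liter and normalized to creatinine.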